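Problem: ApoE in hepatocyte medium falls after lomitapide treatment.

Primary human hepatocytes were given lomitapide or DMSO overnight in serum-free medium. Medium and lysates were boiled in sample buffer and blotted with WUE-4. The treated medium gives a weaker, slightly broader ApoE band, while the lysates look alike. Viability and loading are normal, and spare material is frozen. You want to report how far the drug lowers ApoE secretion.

Digest the spare samples with neuraminidase and blot them beside mock digests before reporting any decrease. WUE-4 under-detects sialylated ApoE, even after boiling and SDS-PAGE. Lomitapide inhibits microsomal triglyceride transfer protein, and inhibiting this protein can increase ApoE sialylation in primary hepatocytes. An unchanged amount could therefore give a weaker band. Shorter exposures, wider densitometry boxes and recombinant standards cannot restore the missing signal.

1. Use material free of SDS, which can inactivate the enzyme. A lysis buffer with 1% Triton X-100 and protease inhibitors is suitable. Concentrate dilute medium on a 10 kDa filter and check recovery.
2. Divide every medium and lysate, including the DMSO controls, into two equal aliquots.
3. Add broad-specificity neuraminidase to one and buffer to the other. Start with one hour at 37°C. O-glycosidase is optional.
4. Add sample buffer and run each pair on one gel, with an enzyme-only lane to exclude cross-reactivity. Recheck linearity, since signals may rise.
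5. Verify that the upper bands collapse into a faster band and that extra enzyme or time adds no signal.
6. Sum the ApoE bands in each lane and calculate the gain, G = digested signal / mock signal.
7. Compare the digested signals. Equivalently, corrected ratio = mock ratio × G(lomitapide) / G(DMSO). The fraction in the medium is M / (M + C), using digested medium and lysate signals scaled to the whole well.

If digestion is complete and the gains match, the bias cancels and your original ratio stands. A larger gain in treated medium means that some or all of the apparent drop came from detection.

Evidence for this effect is limited to one antibody in cultured liver cells, and no general correction factor is established. Confirm an important difference by mass spectrometry of unglycosylated peptides. Even corrected medium values represent release minus reuptake and degradation.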